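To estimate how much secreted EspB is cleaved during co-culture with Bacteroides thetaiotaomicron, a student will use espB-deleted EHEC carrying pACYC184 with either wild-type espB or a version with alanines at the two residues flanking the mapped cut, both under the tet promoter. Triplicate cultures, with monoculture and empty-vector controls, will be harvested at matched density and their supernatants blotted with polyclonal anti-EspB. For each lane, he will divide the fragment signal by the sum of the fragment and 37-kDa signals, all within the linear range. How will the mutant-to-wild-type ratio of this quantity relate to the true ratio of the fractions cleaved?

Each band reports the amount of protein multiplied by its transfer and antibody-binding efficiency. The substitutions could alter EspB production or secretion, but halving the supply would halve both bands and leave their quotient unchanged. Supply would matter only if it saturated the protease or pushed the fragment below detection, and nothing here suggests either. If the alanines did not block cleavage at all, a poorly expressed mutant would give fainter bands but a ratio near one.

The fragment may also carry fewer epitopes than intact EspB. That bias is shared by both constructs and cancels when cleavage is modest, though less completely when it is extensive. As a rough illustration, with a fragment detected half as efficiently, true fractions of 30% and 6% would read as 18% and 3.1%, giving about 0.17 instead of 0.20. Two substitutions are unlikely to alter polyclonal recognition much. A cross-reacting band could mimic the fragment, but empty-vector co-cultures would expose it, while monocultures would reveal cleavage independent of Bacteroides.

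The measured mutant-to-wild-type ratio should therefore approximate the true ratio of fractions cleaved, even if the constructs accumulate to different levels. A value well below one indicates reduced cleavage of the mutant.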